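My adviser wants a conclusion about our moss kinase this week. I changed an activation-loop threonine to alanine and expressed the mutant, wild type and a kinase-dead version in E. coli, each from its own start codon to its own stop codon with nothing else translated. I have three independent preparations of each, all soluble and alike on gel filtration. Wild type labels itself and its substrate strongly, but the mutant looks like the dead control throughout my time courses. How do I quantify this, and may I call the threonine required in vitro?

**Best answer:** Yes, provided the rates bear out what you see. The standard analysis is suitable here.

The first thing I looked for in your description was a fusion partner. With fusions, one activation-loop mutant can appear functional on MBP and nearly dead on GST, even though wild type is fine on either. Repeating the assay or changing the detection chemistry cannot expose that, so those experiments need a comparison across tags. You translated only the kinase itself. No partner was present during folding or measurement, and you have no reason to add one now.

Work through the data as follows.

1. Confirm that the reactions contained equal molar amounts of intact kinase, with matching ATP and substrate concentrations.
2. Select the interval over which signal rises linearly and the detector is unsaturated. Fit separate slopes for autophosphorylation and substrate phosphorylation.
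3. For each set of preparations, calculate relative activity as (mutant slope − kinase-dead slope) / (wild-type slope − kinase-dead slope).
4. Plot all three values for each readout, with their mean and spread. Give the detection limit too, because a signal at background can conceal a little residual activity.
5. If the values are consistently near zero, write that the threonine is required for activity in vitro under your conditions, as judged by alanine substitution. Include the gel filtration traces, which argue against gross aggregation.

That is enough for the conclusion you asked about. Saying that the threonine is phosphorylated would be a further claim and would need direct detection, for example by mass spectrometry.

If you later want to establish its importance in moss, express the mutant from the native promoter in a null line, beside a wild-type rescue, and confirm similar protein levels. Your biochemical statement does not have to wait for that work.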